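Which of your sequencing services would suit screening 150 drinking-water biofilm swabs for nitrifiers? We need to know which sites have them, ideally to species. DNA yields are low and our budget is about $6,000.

I'd choose full-length 16S amplicon sequencing, with amoA qPCR to fill its gaps. At about 1.5 kb, it amplifies from scarce DNA more reliably than 16S-ITS-23S, and resolves Nitrosomonas, Nitrospira and Nitrotoga better than V4. Expect dependable genera, but often only lineages below that, because many drinking-water nitrifiers have no named species.

Your budget allows $40 per swab, so get a quote covering extraction, controls and repeats. I can't confirm current prices, but you'd need sequencing at about $25 per sample to leave roughly $1,800 for qPCR and a pilot after controls, and you may need to extract in house.

The qPCR matters because standard bacterial primers miss ammonia-oxidising archaea, and 16S can't reliably separate comammox from other Nitrospira. Use separate archaeal and comammox amoA assays, adding the bacterial one if you need sensitive detection of Nitrosomonas.

Start with about twelve swabs, including some of the poorest. Swab a consistent area, extract with bead beating, elute in 30 to 50 µL and amplify for about 30 cycles. Include field blanks, an extraction blank per batch and a diluted mock community. Aim for 20,000 reads per sample, which gives about 20 reads for an organism at 0.1%, provided enough template went in and it amplifies as well as the rest. Classify against SILVA or MiDAS, and report poorly amplifying samples as inconclusive. If one fails, try a tenfold dilution, since pipe corrosion products can inhibit PCR.

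If the pilot amplifies poorly or the quote is too high, switch to V4 with the updated 515F/806R primers. It is cheaper, tolerates damaged DNA and picks up the archaea, though it generally stops at genus. You could then send a few positive sites for longer reads. Operon sequencing is worthwhile only for higher-yield samples where you need to distinguish close relatives. It can miss even abundant genera, though not in every workflow, so check its negatives by qPCR or V4. Shotgun sequencing of all 150 is unrealistic on this budget.

Record disinfectant type and residual as you sample, since chloraminated sites with a falling residual are the likeliest positives.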